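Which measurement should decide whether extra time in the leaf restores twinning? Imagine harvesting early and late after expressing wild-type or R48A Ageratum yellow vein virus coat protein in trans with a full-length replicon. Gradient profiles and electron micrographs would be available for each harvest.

Buoyant density mainly reflects protein and nucleic acid composition, so different shapes can share a band. In this system, R48A bands like wild type while making adjacent isometric shells without detectable geminates. Since a pair count equals these doubles plus geminates, neither measurement isolates twinning.

The two forms differ at the junction, where geminates show a straight, full-width line. Therefore, dialyse identically prepared peaks and count that feature on coded negative-stain micrographs. Expect it in wild type alone, and record each harvest with that result as showing no rescue.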